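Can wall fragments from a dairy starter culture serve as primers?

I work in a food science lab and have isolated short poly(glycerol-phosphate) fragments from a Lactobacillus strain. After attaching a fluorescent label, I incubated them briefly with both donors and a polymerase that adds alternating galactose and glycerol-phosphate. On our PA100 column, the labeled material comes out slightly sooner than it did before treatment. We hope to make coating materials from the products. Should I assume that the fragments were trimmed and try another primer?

Keep the primer for now, because extended poly(glycerol-phosphate) acceptors can elute earlier than the starting material. The added phosphates increase retention, but the accompanying galactoses reduce it and can cancel or outweigh that gain. Retention follows length only once the chains are longer.

Test for growth by electrophoresis. Dilute your stopped reaction 1:1 with 2 M sucrose and run it through 25% polyacrylamide. Give separate lanes to untreated fragments, each single-donor reaction, and mixtures without enzyme or primer. Scan the label before staining with Alcian blue and silver. Fluorescence should help distinguish your products from unlabeled chains that the enzyme starts by itself, and using only 25–50 nM enzyme limits those.

You are looking for a primer-dependent ladder or smear distinct from the untreated and single-donor lanes. Judge positions against controls, since label and charge both affect migration.

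This behavior is documented for only one polymer family and column type. Check a known short extension on both gel and column before trusting a negative result with your fragments.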